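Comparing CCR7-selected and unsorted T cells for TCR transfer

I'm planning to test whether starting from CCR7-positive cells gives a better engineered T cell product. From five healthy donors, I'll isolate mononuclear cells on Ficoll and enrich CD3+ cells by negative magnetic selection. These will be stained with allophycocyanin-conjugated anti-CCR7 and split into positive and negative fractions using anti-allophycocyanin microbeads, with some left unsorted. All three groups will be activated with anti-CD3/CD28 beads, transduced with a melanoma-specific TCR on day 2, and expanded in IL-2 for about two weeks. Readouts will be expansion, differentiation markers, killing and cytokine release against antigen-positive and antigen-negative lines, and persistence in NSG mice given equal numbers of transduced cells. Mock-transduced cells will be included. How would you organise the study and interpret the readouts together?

Let's draw three arms per donor, each with its mock, and ask what else selection changes. Regulatory T cells can express CCR7, but they are roughly 5% of T cells. Since CCR7-positive cells usually make up half or more of the total, enrichment is at most about twofold, probably too little to dominate a strongly bead-activated culture.

The positive fraction will also tend to contain more CD4 cells, so equal transduced doses need not mean equal CD8 doses. That could noticeably shift killing, but it is part of the product we are comparing. We can record the ratio before and after expansion and also express killing per transduced CD8 cell.

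We can therefore proceed, comparing within donors, with selected versus unsorted as the main contrast and persistence as the primary endpoint. We should measure sorting purity, transduction and expansion, then phenotype and function on the same harvest day, using mock cells and antigen-negative targets to establish specificity. We expect CCR7-positive products to retain more CD27 and CD62L and persist better, while negative fractions may kill faster and release more interferon gamma. Better persistence and yield with preserved specific killing would favour selection, although claiming better tumour control requires tumour-bearing mice.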